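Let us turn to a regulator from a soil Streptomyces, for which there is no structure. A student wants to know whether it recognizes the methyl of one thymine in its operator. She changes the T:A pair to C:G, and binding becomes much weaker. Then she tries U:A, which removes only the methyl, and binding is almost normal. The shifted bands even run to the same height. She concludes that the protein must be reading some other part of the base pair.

Notice that both of her substitutions remove the methyl, yet only one hurts. Perhaps she is right. But perhaps the uracil complex twists into another shape and wins back the energy, while the cytosine complex cannot. Band height would not necessarily show you that.

So put the methyl back, this time on cytosine. Make all four duplexes about 60 base pairs long and measure their affinities in replicate. Set RT ln[Kd(C)/Kd(5-methyl-C)] beside RT ln[Kd(U)/Kd(T)], with their errors. At 25 °C, RT is 0.59 kcal/mol, so a fivefold rescue would be worth about one kilocalorie per mole.

Next, footprint the end-labeled thymine, uracil and methylcytosine DNAs with DNase I, first naked and then saturated with protein. If uracil looks different only when bound, she was comparing different complexes. If methylcytosine restores binding and looks normal, she has evidence for methyl recognition, whether by touch or through DNA shape. If neither cytosine version binds specifically, the question stays open.

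We do not know how common such rearrangements are, which is why you check.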